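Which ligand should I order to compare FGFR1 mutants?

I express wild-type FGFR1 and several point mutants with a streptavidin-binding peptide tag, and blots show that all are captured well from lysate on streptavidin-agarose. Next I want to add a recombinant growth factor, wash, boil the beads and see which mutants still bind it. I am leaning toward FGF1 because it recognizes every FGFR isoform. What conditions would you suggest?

Order FGF2. FGF1 can bind strongly to streptavidin-agarose itself, even though it is the less basic of the two. Boiling releases that ligand along with whatever the receptor held, so mutants look more like wild type than they are. If background equals the specific wild-type signal, an inactive mutant appears half active.

Wash the captured receptor with lysis buffer and PBS, then add 5 µg FGF2 per sample for one hour at 4°C. Give an equal volume of empty resin the same treatment. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS, elute in Laemmli buffer, and blot for FGF2 and FGFR1.

Confirm that empty resin holds much less ligand than wild-type beads, because subtraction is unreliable when background dominates. Then calculate binding as (ligand on receptor beads − ligand on empty beads) / captured receptor. This dose may be saturating, so titrate downward before claiming equal affinity.

The evidence for FGF1 sticking is limited and may not extend to other supports. You can check yours by incubating it with ligand alone.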